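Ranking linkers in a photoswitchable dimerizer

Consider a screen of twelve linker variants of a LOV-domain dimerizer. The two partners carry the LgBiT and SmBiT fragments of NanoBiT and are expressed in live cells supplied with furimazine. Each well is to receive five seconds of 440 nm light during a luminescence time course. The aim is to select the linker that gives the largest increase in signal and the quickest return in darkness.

Before ranking any variants, establish what the light does to the reporter alone. Dividing the signal after illumination by the signal before it credits every change to the dimerizer, yet a luciferase reaction can itself respond to light. RLuc8 with coelenterazine-h dims after five seconds at 440 nm and recovers within two minutes. In an ERK BRET sensor, the same exposure raises the yellow/cyan ratio and imitates activation. Whether or not light absorbed by the substrate is responsible, the practical test is the same: illuminate cells that have no switch.

NanoBiT uses another enzyme and substrate, so its susceptibility has to be measured. A comparable dip would shrink the apparent induction and distort the decay.

Begin with cells expressing a constitutively associated NanoBiT pair without the LOV domain. Add furimazine, record a baseline, apply the intended exposure and read for three more minutes alongside unlit wells. With a BRET reporter one would follow both colors and their ratio. Here there is one channel, so compare total luminescence, normalized to each well's baseline.

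If the lit and unlit traces separate, reduce the exposure or move to a 490 nm band that passes no 440 nm light. For CRY2 paired with RLuc8 and coelenterazine-h, that change of wavelength avoids the disturbance, and 100 ms at 55 µW/cm² is sufficient for activation. For a LOV protein these settings are only a first guess, and its response at 490 nm must be demonstrated.

Make that demonstration without luminescence, for example by anchoring one partner at the membrane and watching the other arrive with an mCherry tag. Repeat both this check and the reporter control after every change of wavelength or dose.

Screen all twelve linkers under a single exposure that drives visible dimerization while leaving the LOV-free trace matched to its unlit counterpart.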